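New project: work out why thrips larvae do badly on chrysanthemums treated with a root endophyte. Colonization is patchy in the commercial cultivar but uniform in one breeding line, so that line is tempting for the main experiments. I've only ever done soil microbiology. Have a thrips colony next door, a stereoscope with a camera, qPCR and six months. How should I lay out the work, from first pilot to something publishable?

I'd work out the mechanism in the uniform breeding line, provided thrips suffer there in the same way, then confirm the key result in the commercial cultivar. Growth alone won't tell you that, since larvae could be put off feeding on one genotype and poisoned on the other.

Spend six weeks learning to handle thrips and piloting both genotypes, inoculated and mock treated, with about ten plants per group. Ask next door for synchronized first instars, and put five on a leaf disc on 1% water agar in a tight dish with thrips-proof mesh at 25°C. Record survival, body length and time to prepupa, treating the plant as the replicate. Measure colonization by qPCR in roots and leaves. Start cuttings every fortnight, since plant supply will set your pace.

In months two and three, find out how the larvae fail on each genotype. Less settling and feeding scar area suggest deterrence, while normal feeding with poor growth suggests toxicity or poor nutrition. Move some young larvae, including mock controls, to untreated leaves, where deterred ones should resume normal growth. If discs show nothing, cage larvae on intact plants. If only the cultivar responds, or larvae fail differently there, use it, with extra plants and colonization measured in each.

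Use month four for one mechanism. My first bet is jasmonate priming, so measure a few marker genes before and 24 hours after infestation, freezing spare leaf for a chemistry collaborator.

Keep the last two months for repeating in both genotypes and writing. A replicated effect, a feeding explanation and an associated defense response make a reasonable paper.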